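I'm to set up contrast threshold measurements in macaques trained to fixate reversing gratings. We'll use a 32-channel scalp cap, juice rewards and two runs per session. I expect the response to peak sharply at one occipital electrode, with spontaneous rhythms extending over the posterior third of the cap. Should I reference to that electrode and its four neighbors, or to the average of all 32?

The thing I want is narrow, and the thing obscuring it is wide. Subtracting the immediate surroundings suppresses whatever varies slowly across space, so a wide pattern loses proportionally more than a narrow one. Detection can improve while the signal gets smaller.

Averaging all 32 would give me a taller peak, but probably leave the posterior rhythms and mix in licking artifacts. Weak responses would be buried, and I'd underestimate the animal's neural sensitivity.

In humans, referencing to Oz, O1, O2, POz and Iz works like a Laplacian and can improve both z-scores and the reliability of contrast thresholds. A macaque has a smaller head and heavy neck muscles near the cluster, so I can only suspect the same benefit.

I'll start with the five-electrode reference. After repairing bad channels and confirming the peak on an average-referenced map, I'll subtract the cluster mean and analyze the best single electrode. Then I'll reprocess with all 32, and keep the cluster if it gives higher z-scores and closer agreement between runs, however much amplitude it costs.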